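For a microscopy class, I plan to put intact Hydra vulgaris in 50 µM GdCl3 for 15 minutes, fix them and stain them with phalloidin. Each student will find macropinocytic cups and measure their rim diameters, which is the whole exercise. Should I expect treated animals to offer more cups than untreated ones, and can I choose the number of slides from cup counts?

Phalloidin shows the actin cups present at the moment of fixation, so their number reflects both how often they form and how long they last. That causes trouble when people use it to predict uptake, because GdCl3 can add cups without detectably adding pHrodo-labeled vesicles. Your students are measuring the cups themselves, and 15 minutes at 50 µM does enrich those in intact Hydra. Expect more cups on treated slides. Count the measurable cups on a trial slide, divide the class's requirement by that figure, and prepare that many slides.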